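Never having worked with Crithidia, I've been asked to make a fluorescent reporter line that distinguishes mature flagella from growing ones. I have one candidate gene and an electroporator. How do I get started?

I'd tag the candidate at its own locus with mNeonGreen and check its behaviour in dividing cells before building anything elaborate. Assuming this is Crithidia fasciculata, Leishmania methods are a good starting point. Find the gene in TriTrypDB and check its T. brucei orthologue on TrypTag, remembering that timing may differ between species. Look at both termini there, since a C-terminal tag can hide a preference for the old flagellum.

First get the cells growing steadily at 27 °C in brain heart infusion with about 10 micrograms per ml haemin, and freeze stocks. Run a kill curve with hygromycin or G418, spanning roughly 25 to 400 micrograms per ml.

Tag the N-terminus unless it carries a targeting signal, because this preserves the native 3' UTR, which may control when the protein is made. Ask a Leishmania lab for a pLPOT or pPLOT template and add about 500 bases of homology on each side by fusion PCR or synthesis. Very short arms need a Cas9 line, which is worth obtaining if more genes will follow. An episome is the fallback if integration fails, though overexpression can erase the difference you want.

Electroporate a few micrograms of linear DNA into 10 to 50 million mid-log cells. On an Amaxa, try X-001 with Tb-BSF buffer; otherwise, start from a Leishmania protocol for your machine. Include a no-DNA control and, ideally, a known fluorescent plasmid. Recover overnight, add drug and allow one to two weeks, then clone and check both junctions by PCR.

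Image three clones alongside untagged cells, using phase and a DNA stain. You want dividing cells with consistently different signals in their two flagella. Crithidia flagella can be short and largely hidden in the pocket, so length alone won't establish age, and a general axonemal marker in a fast-maturing red such as mScarlet-I helps greatly. Confirm by following immobilised cells through division. If both flagella label equally, try the other terminus with the native UTR retained before changing candidates.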